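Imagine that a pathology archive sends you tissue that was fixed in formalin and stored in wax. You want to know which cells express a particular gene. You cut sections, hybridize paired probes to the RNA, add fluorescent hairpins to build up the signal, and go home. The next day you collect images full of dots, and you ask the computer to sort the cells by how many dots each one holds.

Now, the computer cannot tell why a dot formed. If you used the standard HCR concentration, 60 nM of each hairpin, some dots may have appeared overnight with no target underneath. The likely explanation is that leftover hairpins lodge in the tissue or start chains on their own. Your positive population grows accordingly.

You might suggest stopping the reaction sooner. Remember, though, that archival tissue glows, and less time means fainter true dots against that glow. You have a second variable to work with, which is concentration. Keep the 12 to 16 hours and drop each hairpin to 6 nM, or 0.6 pmol in 100 µL. This is reported to curb stray amplification while leaving dots you can use to sort cells, although you should not equate them with molecule numbers.

We have just one laboratory's word for the improvement, so test it. Put 6, 20 and 60 nM on consecutive sections, with and without probes. The slides without probes show your background. Then use the least hairpin that still finds the cells you know are positive.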